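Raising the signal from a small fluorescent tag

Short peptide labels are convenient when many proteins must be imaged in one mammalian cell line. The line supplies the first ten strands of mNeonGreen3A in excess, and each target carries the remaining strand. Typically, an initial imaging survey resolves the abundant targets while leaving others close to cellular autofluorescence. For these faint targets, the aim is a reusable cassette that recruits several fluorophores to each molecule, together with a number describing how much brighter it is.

Simply concatenating the native strand suits superfolder GFP derivatives, but with mNeonGreen3A, quadrupling the tag adds only around 30 percent. Hydrophobic contacts between copies probably keep them from their partner, though this is inferred from modeling.

The cassette therefore needs an edited unit. Shorten each 16-residue strand to its first 13 residues, discarding an aspartate and two methionines that the barrel hardly needs. Create candidates bearing one or two extra terminal aspartates to encourage repulsion, with or without a phenylalanine-to-tyrosine change at position 12. Retain the five-residue glycine-serine spacers and attach a folded carrier such as H2B.

Above all, evaluate candidates in repeated form alongside the native repeat, since good performance as one copy does not guarantee a good array. Encode a reference fluorophore on the cassette's transcript and gate on a marker coexpressed with the large fragment. Brightness B is the median split-to-reference ratio, and the gain from n copies is B(n)/B(1). Benchmark B against the intact protein too, as a feeble single copy exaggerates gain. Finally, verify the emission spectrum and inspect strongly expressing cells for aggregates.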